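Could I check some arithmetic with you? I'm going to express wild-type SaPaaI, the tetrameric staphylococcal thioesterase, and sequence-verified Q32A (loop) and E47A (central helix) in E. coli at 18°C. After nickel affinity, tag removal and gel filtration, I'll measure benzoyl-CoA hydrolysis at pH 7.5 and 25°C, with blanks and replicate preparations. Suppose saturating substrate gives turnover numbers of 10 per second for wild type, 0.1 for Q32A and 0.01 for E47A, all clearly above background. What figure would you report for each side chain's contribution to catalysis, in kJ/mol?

We want RT times the natural log of the wild-type to mutant turnover ratio. At 25°C, RT is 2.48 kJ/mol, so each factor of ten is worth 5.7 kJ/mol. Now suppose our answer proves wrong despite clean blanks and matching preparations. What could have travelled with the protein every time?

One candidate is structural damage, particularly from changing the central helix. For that to explain the rates, 99% or 99.9% of the protein would have to be inactive. Alanine is well tolerated in helices and usually in loops, and we are collecting soluble protein by gel filtration, where aggregation or lost tetramers would show. Provided the mutants elute like wild type, gross damage is unlikely. Even a half-inactive preparation would shift our figure by only 1.7 kJ/mol. Small local rearrangements remain possible, but they are part of what any alanine substitution measures.

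The other candidate is a trace of active enzyme, which a blank can't see. E. coli has its own thioesterases, and 0.1% of something as active as wild type would supply the whole E47A rate. But host enzymes start out scarce relative to our overexpressed protein and lack the tag, so nickel affinity followed by gel filtration should leave them well below that. Fresh resin and a cleaned sizing column deal with wild-type carryover. Any contamination would also mean the true effect was larger than we measured.

So we report about 11 kJ/mol for Gln32, from the hundredfold drop, and about 17 kJ/mol for Glu47, from the thousandfold drop, or 11.4 and 17.1 before rounding. We label these as apparent contributions to lowering the activation barrier for turnover, relative to alanine, at pH 7.5 and 25°C. We shouldn't add them together, since the two residues may cooperate in the same step.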